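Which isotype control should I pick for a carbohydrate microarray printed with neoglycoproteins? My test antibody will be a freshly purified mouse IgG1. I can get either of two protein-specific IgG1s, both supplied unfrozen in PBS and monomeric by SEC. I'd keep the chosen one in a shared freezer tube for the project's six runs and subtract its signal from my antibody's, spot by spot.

Choose by array behavior, then protect that behavior. A control repeatedly frozen in PBS can develop false, selective-looking binding that climbs from run to run despite normal SEC, so subtracting it could erase real hits. Array both candidates unfrozen and take the cleaner one, looking especially at the artifact-prone DNP-BSA and Kdo trisaccharide spots. Before it first goes to −80 °C, bring it to 1% BSA with 10 µL of 10% stock per 90 µL, and divide it into six single-use tubes. Correct for dilution, and confirm those spots remain quiet in each run before subtracting.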